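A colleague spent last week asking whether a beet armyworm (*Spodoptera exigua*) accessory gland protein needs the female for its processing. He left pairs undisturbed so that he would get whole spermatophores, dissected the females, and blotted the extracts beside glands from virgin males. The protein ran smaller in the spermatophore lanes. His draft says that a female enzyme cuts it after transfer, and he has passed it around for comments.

The blot cannot identify whose enzyme made the cut, because these spermatophores held male secretions and had also touched female tissue. He needs one formed away from her. Interruption need not leave it incomplete, since males of this species finish the job alone.

He should pair virgins in the dark period, allow five minutes of coupling, then gently detach the female. The male stays in a clean container until the spermatophore stops growing. A few practice pairs will establish the wait and show whether the bulb, neck and filling look normal. Complete specimens should be picked up with clean forceps, snap-frozen at once and extracted with protease inhibitors. He should blot them beside natural spermatophores, virgin male glands and virgin female tracts.

If the smaller band persists, a male protease is the likely cause, although brief coupling could leave female traces. Such cleavage is known in external spermatophores, but for only one protein, so he must check his own. If it stays uncut, a female role becomes plausible. The claim should wait for that lane.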